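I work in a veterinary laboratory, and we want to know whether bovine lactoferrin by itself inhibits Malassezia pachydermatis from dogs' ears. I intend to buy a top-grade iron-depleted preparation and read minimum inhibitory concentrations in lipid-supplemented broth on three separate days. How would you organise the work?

Start by running your preparation against one isolate alongside a dairy powder, preferably of proven activity. Being clean and iron-poor does not guarantee strength: with Candida and Cryptococcus, such material can require around eightfold more protein than equally depleted powder. Your comparison will check whether Malassezia behaves similarly.

If the endpoints separate beyond day-to-day scatter, test both products untreated, depleted and iron-loaded, at remeasured protein concentrations. A gap surviving at similarly low measured saturation points beyond iron. Take forward whichever lot inhibits best in your broth, keeping your original if measurable endpoints agree.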